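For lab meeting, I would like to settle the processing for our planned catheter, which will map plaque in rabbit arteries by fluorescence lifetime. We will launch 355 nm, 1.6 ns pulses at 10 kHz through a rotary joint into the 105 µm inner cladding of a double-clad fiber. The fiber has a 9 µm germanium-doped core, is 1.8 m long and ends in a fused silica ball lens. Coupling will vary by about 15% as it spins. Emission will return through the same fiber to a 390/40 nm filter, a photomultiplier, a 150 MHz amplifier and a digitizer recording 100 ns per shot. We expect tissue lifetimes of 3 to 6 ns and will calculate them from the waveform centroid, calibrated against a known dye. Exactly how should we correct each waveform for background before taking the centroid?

Subtracting one averaged, tissue-free waveform is the natural choice, but it works only if the background keeps its size and shape.

Electronic offset is easily removed, and room light should be slight inside an artery. The dye calibration handles the amplifier's fixed delay. Coupling changes do not move the centroid of a clean signal, but they do change the fiber's own fluorescence, so a fixed blank would leave a rotating residual.

Could you simply scale the blank for each shot? Tissue light arrives about 2 × 1.8 m × 1.48 ÷ 0.30 m/ns ≈ 18 ns after the flash from the fiber entrance, so the early signal provides a tissue-free reference. However, this assumes that all the background follows the current pulse.

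Your germanium-doped core may break that assumption. Cladding light crosses the core, and germanium-related defects can emit near 400 nm, inside your filter, with a lifetime of roughly 100 µs. Your pulse spacing is 1 ÷ 10 kHz = 100 µs, so this glow could accumulate across shots. It would look flat over your record, might drift with UV exposure, and could bias lifetimes by pulling the centroid toward the window's middle.

I would therefore correct in two steps. Record about 20 ns before the entrance flash and subtract that segment's mean from each shot. Then subtract a tissue-free template, recorded through the rotating catheter in saline and baseline-corrected identically, scaled to that shot's fiber signal before the tissue return. Take the centroid over a fixed window extending about 30 ns past tissue arrival, without clipping negative values, and process the dye identically.

I expect this to remove most of the bias, though I cannot predict the glow's strength. Before imaging rabbits, measure the dye while spinning, at concentrations spanning tissue brightness. Its lifetime should stay constant with both angle and intensity.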